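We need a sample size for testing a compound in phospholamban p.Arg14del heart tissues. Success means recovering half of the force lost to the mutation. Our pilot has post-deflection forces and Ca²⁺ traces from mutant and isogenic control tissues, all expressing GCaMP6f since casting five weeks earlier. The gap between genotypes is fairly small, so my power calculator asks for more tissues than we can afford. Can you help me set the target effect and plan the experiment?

Remeasure the gap before budgeting around it. Sustained Ca²⁺ buffering by GCaMP6f can strengthen these mutants and slightly weaken controls, so your pilot may describe a disease already partly treated. If half the deficit is hidden, you would calculate about four times the necessary sample size at the same variance. The sensor might also relieve the very stress your compound targets.

1. Run a new pilot with untransduced, empty-vector and sensor tissues in both genotypes. Begin with eight per group, use equal viral doses, and repeat in independent batches.
2. Keep age, pacing and external Ca²⁺ identical. For each condition, find R, the mutant mean force divided by the control mean. The untransduced 1 − R is the loss you want to treat.
3. Check empty vector against untransduced for delivery effects. Then estimate I = R(sensor) / R(empty vector), with an interval from the batch-adjusted genotype-by-vector interaction on log force. An I above one indicates masking. Look at absolute forces to see whether mutants rose, controls fell, or both.
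4. Set your target, Δ, to half the difference between untransduced control and mutant means.
5. For 80% power at a two-sided 5% level, start from n ≈ 16σ²/Δ² per group, where σ is the standard deviation of untransduced mutant force. Allow extra for tissue loss and variation in response between batches.
6. Test compound against vehicle in sensor-free tissues of both genotypes. The fraction recovered is (treated mutant − vehicle mutant) / (vehicle control − vehicle mutant).
7. Collect GCaMP traces from separate tissues, and confirm them by briefly loading sensor-free cells with Fura-2. Include time to 80% decay.

Please don't simply scale up the old gap. The evidence for masking rests on a single patient background, and your deficit may really be small. If the interval for I excludes meaningful distortion and transduction has no important effect, your original pilot remains usable.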